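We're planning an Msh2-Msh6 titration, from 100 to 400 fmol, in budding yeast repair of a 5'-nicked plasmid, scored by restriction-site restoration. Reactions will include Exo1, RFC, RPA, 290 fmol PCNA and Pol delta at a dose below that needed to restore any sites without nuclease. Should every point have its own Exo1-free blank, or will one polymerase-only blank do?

You are raising one clamp-binding protein while the clamp stays constant, and that can squeeze out another user and shift a baseline. With abundant Pol delta, it does shift. The polymerase restores sites by displacing the nicked strand, giving a slow, flap-bearing fragment, and Msh2-Msh6 suppresses this, perhaps by competing for PCNA. At your top dose almost none would remain without nuclease, so a single blank would take too much off.

For that error to arise, the polymerase has to generate background in the first place. At your dose it doesn't, and suppression cannot lower a blank that is already empty. Separate blanks would just repeat the same zero. Use the single polymerase-only blank for the whole titration, and plot product against Msh2-Msh6 in the ordinary way.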